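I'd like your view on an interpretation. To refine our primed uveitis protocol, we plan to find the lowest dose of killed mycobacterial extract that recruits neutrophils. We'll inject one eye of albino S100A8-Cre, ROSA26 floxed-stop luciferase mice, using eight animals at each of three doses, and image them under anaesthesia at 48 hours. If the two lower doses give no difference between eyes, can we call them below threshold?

You would be locating a biological threshold with a method that has a threshold of its own. In a living reporter animal, that limit depends on the light coming from adjacent tissue, and responses lost in it look just like no response.

For your line, even an established, largely neutrophilic uveitis can leave the two eyes indistinguishable. Nobody has established why, although luminous skin near the eye may drown it out. So blank images wouldn't show that a dose was inactive, and trusting them could push you to a harsher dose than you need.

Run the titration in LysM-Cre mice. They are less selective for neutrophils, but they provide the contrast between living eyes that S100A8-Cre lacks in this model. Express the difference between eyes relative to fur on top of the head, measured afresh each session because the background moves. First check that your standard dose scores above baseline and shams. Then, before calling any lower dose inactive, examine those eyes by optical coherence tomography and count their neutrophils by flow cytometry, since even the LysM signal isn't calibrated to cell numbers.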